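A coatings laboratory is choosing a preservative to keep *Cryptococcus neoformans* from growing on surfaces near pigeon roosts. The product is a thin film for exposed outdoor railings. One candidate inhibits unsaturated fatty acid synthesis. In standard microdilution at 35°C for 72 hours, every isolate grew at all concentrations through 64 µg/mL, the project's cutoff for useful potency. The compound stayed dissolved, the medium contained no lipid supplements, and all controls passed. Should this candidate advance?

The answer follows from what produces a cloudy well.

1. A well turns cloudy when its drug concentration is too low to stop the cells under the conditions provided. The minimum inhibitory concentration, or MIC, is the lowest concentration that leaves a well clear. It therefore depends on the environment as well as on the compound and isolate.

2. Write M(c) for the MIC at CO2 level c, with everything else fixed. Standard plates sit in air, so they measure M(0.04%). Growth throughout this series means that M(0.04%) exceeds 64 µg/mL.

3. The decision requires the MIC at the CO2 level where the product will work. Define S = M(0.04%) / M(use). The required value is then the measured MIC divided by S.

4. For a medicine, the place of use is tissue, with about 5% CO2. That much CO2 remodels cryptococcal membranes and can increase sensitivity to compounds that disturb lipid synthesis, so S may be well above one. Support outside the triazoles is limited. One would measure S with matched plates in air and 5% CO2 before rejecting such a drug.

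5. This product, however, will lie in a thin film on outdoor railings. Cells on it meet the same atmosphere as cells in the test plate. Thus M(use) = M(0.04%), and S = 1.

6. Substitution leaves the result unchanged, with the relevant MIC above 64 µg/mL. A plate in 5% CO2 would describe a condition the railing never encounters and could not alter the choice.

7. The ordinary validity checks are also satisfied. The compound was in solution, no added fatty acids could bypass the blocked pathway, and the controls behaved properly.

Accept the standard reading. Record the MIC as greater than 64 µg/mL in air at 35°C after 72 hours, note that it fails the cutoff, and move to the next preservative.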